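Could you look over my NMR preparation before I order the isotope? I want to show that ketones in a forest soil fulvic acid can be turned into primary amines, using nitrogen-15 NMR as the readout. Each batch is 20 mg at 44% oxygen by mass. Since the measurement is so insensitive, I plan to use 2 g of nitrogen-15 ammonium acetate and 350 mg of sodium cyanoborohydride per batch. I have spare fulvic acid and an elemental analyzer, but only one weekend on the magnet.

Please test smaller doses before ordering. Your batch contains 20 × 0.44 ÷ 16 = 0.55 mmol of oxygen, so you are proposing nearly 50 equivalents of ammonium and 10 of hydride. At that level, organic matter can take up less nitrogen than at a fifth of the dose. The decline affects extracted nitrogen itself, so your NMR signal would suffer too.

First, use unlabeled reagent at 2/0.4, 10/2 and 50/10 equivalents, alongside replicate reagent-free controls. This behavior is not established for soil material, which makes the pilot essential. Keep 2 mg per mL of anhydrous methanol under argon, add hydride 30 minutes after ammonium, and stir for 48 hours. Evaporate, acidify to pH 2 in a fume hood because of hydrogen cyanide, and desalt by solid-phase extraction.

Next, find the dose with the most extracted nitrogen, confirming by mass spectrometry if possible. If 10/2 wins, each labeled batch needs about 430 mg of ammonium acetate and 69 mg of cyanoborohydride.

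For higher conversion, stir for a week, and allow extra sample for the carbon you will lose.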